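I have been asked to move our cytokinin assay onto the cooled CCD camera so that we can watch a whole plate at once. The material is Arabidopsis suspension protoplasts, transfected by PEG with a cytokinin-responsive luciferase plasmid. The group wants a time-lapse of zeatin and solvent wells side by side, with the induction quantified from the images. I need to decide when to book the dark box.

Ordinarily I would leave the cells overnight for brighter images, but that extra glow is background, probably from luciferase made without hormone, and it hides most of the induction. A camera collects it just as a luminometer does, and dividing by the first frame cannot restore the contrast. I will therefore transfect early and book the same afternoon. Six hours after the washes, I will add 200 µM D-luciferin and image every 5 minutes. An hour later, I will add 1 µM trans-zeatin or solvent and keep imaging, then compare the integrated light.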